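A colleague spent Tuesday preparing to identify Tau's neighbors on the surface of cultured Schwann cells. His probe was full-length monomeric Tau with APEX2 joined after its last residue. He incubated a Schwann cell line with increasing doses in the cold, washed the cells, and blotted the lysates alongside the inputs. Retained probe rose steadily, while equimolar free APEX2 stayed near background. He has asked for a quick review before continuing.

Most people would now go straight to biotin-phenol and peroxide labeling, and that is correct here. The time to hesitate is when a large enzyme occupies Tau's N-terminus, because it can prevent cell binding despite intact repeats, seemingly by hiding a binding region. His enzyme follows the last residue, which puts it at the C-terminus and leaves that region exposed. His titration also shows binding above the control. No redesign is needed. He should label the cells, identify proteins enriched over free APEX2, and validate the candidates as usual.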